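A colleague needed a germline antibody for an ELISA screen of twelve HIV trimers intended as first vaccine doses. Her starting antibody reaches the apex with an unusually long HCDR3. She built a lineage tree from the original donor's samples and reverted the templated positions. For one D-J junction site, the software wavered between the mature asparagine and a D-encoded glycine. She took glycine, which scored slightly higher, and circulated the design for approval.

Her tree would suit a question about that lineage's past. This screen concerns other people's B cells, where independent trimming and nucleotide addition may favor neither asparagine nor glycine.

She should query deep heavy-chain data from several unexposed donors for long loops with the same D-J residues and spacing, putting a wildcard at that site. After collapsing clonotypes within donors, she should tally all twenty amino acids and adopt the leader, even if it costs her ELISA signal. I would approve once it recurs across donors, with any near tie reported as unresolved.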